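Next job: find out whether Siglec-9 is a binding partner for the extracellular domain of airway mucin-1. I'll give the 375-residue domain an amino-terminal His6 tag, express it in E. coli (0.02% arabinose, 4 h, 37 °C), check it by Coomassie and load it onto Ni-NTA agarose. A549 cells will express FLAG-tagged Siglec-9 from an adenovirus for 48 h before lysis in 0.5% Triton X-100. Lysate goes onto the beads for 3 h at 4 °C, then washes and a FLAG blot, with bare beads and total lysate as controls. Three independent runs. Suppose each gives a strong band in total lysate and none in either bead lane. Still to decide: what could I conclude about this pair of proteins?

Siglec-9 is a lectin that recognises sialic acid, and the mucin-1 extracellular domain normally presents that sugar on a dense coat of O-linked glycans. Ordinary E. coli expression strains do not add these glycans, so my bait would be bare polypeptide. A tag or bead attachment only might obstruct binding, but here the feature Siglec-9 is expected to bind is missing altogether. Coomassie would confirm that I have protein, and the lysate band would confirm Siglec-9 expression, but neither shows that the bait can bind.

Three blank pull-downs would therefore mean only that Siglec-9 does not detectably bind the unglycosylated backbone under these conditions. I would expect that result even if the two proteins are real partners in the airway, so I could not rule out the interaction.

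I'll make the domain in mammalian cells that sialylate it, ideally airway cells, and confirm sialylation by lectin blot. Then I'll compare untreated and sialidase-treated bait, with a known sialylated Siglec-9 ligand as a positive control. Binding that disappears after sialidase would support a sialic acid-dependent interaction.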